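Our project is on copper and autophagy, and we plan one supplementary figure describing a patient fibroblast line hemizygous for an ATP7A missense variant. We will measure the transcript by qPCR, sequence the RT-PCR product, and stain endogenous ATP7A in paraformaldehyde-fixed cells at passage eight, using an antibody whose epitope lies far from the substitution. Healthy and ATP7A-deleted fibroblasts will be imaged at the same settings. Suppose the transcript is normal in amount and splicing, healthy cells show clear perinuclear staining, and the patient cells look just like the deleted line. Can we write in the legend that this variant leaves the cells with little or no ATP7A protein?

The legend would make a claim about the amount of protein, so I need to ask whether cells with plenty of ATP7A could give this image. The deleted line establishes the background, and the healthy cells show that the staining works. A distant epitope makes direct loss of antibody binding unlikely, and hemizygosity removes any contribution from a second allele. Normal RNA rules out a transcript defect, leaving degradation of a misfolded protein as a perfectly reasonable explanation.

But the healthy signal is clear partly because ATP7A is concentrated in the trans-Golgi network, a small fraction of the cell's area. Fibroblasts are large and flat. If I spread the same number of molecules through the endoplasmic reticulum, peripheral vesicles or plasma membrane, the signal per pixel could fall by an order of magnitude, which could put an endogenous protein down among the autofluorescence and nonspecific staining. Identical imaging settings do not help with that, and neither control tells me whether dispersed ATP7A would be visible.

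Is dispersal likely here? A missense change can cause retention in the endoplasmic reticulum or disturb cycling between the Golgi and the surface. ATP7A also normally leaves the Golgi when copper rises, and fibroblasts with defective ATP7A accumulate copper. So there are credible routes to a blank-looking cell that retains much of its protein. For a project on copper and autophagy, an absent transporter and a misplaced, possibly active one could lead to different interpretations.

I would not write “little or no protein” from these data, because the risk of mistaking redistribution for loss is substantial. I would first immunoblot whole-cell lysates of the three lines, using a detergent that solubilises membrane proteins and a loading control. A missing or very faint band would support the sentence. Until then, the legend should say that perinuclear ATP7A staining was undetectable in the patient cells.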